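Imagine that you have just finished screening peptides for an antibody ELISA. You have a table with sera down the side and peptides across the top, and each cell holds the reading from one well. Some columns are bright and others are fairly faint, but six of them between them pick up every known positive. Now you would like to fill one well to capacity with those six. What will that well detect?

It may miss some of your positives. Expect a serum to fall short of its brightest cell, even with antigen to spare. We think that scattering the matching peptides leaves antibodies hanging by one arm. Bright responses can afford that drop, but faint ones often cannot.

So start with equal parts of your bright peptides only. Use negative sera to give that combination its own threshold, run the same samples combined and separately, and count who goes missing. Labs disagree about how much small combinations lose, which is why you check every one you make.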